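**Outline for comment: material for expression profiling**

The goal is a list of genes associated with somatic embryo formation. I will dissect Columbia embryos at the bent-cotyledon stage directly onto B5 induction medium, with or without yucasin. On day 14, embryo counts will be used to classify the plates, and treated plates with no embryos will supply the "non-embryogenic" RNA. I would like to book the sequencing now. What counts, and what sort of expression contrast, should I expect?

Treating from dissection and classifying plates by embryo count is the usual approach, but it puts dead cultures in the same class as living ones that failed to form embryos. Expect zeros on your yucasin plates, and expect the tissue to be dead. Embryos of this stage and accession on B5 all die when plated on yucasin immediately. You would probably recover little usable RNA, and any contrast with the controls could not be assigned to embryogenesis.

The same explants survive well enough to assay when their first day is free of yucasin, so that is the first change to try. Early exposure is the likely cause of death, though dose and stock quality are possible too. I recommend this pilot:

1. Divide one dissection among immediate yucasin, the same dose begun on day 1, and continuous matched solvent, such as 0.1% DMSO.
2. Keep the delayed set on your induction medium without inhibitor for the first day. B5 with 4.5 µM 2,4-D is suitable.
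3. Replate all three sets on day 1, so that they share the same handling.
4. Tally living explants on day 7, and tally them again with the embryos on day 14.

If losses are confined to immediate treatment, produce your RNA samples with the preculture. If both treated sets die, try a lower concentration or a fresh stock before scaling up. If the solvent set also dies, investigate technique, medium and solvent. If all three live, your original schedule is acceptable at that dose.

Please also redefine "non-embryogenic" to mean alive and growing without embryos, while the matched control forms them. Plates that are dead or were never checked are inconclusive and should supply no RNA. Run the pilot now, and book the sequencing once you have treated tissue that meets that definition.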